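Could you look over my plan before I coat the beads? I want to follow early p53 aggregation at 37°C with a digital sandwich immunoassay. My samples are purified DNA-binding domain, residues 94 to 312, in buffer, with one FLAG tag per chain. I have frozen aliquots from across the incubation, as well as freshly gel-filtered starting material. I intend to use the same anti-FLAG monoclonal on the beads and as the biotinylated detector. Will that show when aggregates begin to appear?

Yes, go ahead. A same-antibody pair becomes misleading when the normal protein already repeats the epitope, as full-length p53 does in its dimers and tetramers. Your construct lacks the tetramerisation domain and is normally monomeric. Once a bead holds its only tag, the detector has nothing to bind unless other chains have joined it.

Run the time course alongside buffer blanks, fresh starting material at the same concentration, and a deliberately aggregated positive control. Dilute everything into the working range, and look for the first sustained rise above the starting material.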